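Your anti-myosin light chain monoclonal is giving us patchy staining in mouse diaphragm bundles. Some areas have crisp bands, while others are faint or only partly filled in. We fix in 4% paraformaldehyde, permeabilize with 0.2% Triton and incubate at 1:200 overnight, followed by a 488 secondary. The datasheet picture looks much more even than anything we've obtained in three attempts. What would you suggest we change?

The likeliest cause is uneven penetration, since the crisp bands show that the antibody can bind. Try teasing bundles down to a few fibers, permeabilizing in 0.5% Triton for an hour, and incubating at 1:200 for 48 hours at 4 °C with rocking. Give the secondary overnight.

A z-stack of an existing sample, counterstained with phalloidin, helps separate the causes:

- Bright surfaces with a faint core indicate poor penetration.
- Faint surface patches with good phalloidin bands suggest epitope masking, so fix for only 10 to 15 minutes.
- Fibers faint along their whole length may express another isoform, as diaphragm contains mixed fiber types.
- Distortion in both channels suggests contraction or damage, so pin bundles in relaxing solution before fixing.

If patchiness persists, switch to 10 µm longitudinal cryosections.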